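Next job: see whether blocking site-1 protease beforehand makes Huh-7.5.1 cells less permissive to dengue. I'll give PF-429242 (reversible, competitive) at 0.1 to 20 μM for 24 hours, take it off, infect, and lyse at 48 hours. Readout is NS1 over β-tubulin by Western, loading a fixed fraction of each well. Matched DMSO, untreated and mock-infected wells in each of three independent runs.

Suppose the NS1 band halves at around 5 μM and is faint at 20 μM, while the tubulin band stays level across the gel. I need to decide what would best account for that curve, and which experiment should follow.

The best account is that pretreatment leaves the cells less permissive to dengue, with a half-maximal effect on NS1 near 5 μM, probably through reduced SREBP activation and depleted lipids. The next experiment should be a lipid add-back.

Could NS1 be falling just because the drug harms the cells? I am loading a fixed fraction of each well, so tubulin tracks how much cell material remains. Death or stalled growth sufficient to remove most of the NS1 would weaken that band, as should a severe shutdown of protein synthesis over three days. It stays level even at 20 μM, so general toxicity is a poor explanation.

Because the inhibitor is reversible and removed before infection, a lasting change in the host is more plausible than direct action on the virus. I'll repeat 5 and 20 μM with and without cholesterol, oleate or both during pretreatment, include carrier controls, and measure cholesterol and lipid droplets at the time of infection. Restoring NS1 along with the lipids would support depletion as the cause.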